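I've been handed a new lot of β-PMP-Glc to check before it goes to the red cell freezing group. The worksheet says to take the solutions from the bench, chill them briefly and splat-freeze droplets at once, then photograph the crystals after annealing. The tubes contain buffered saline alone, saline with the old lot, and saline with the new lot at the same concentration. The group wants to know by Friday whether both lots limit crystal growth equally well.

Most people would follow the worksheet and compare crystal sizes, and that is my inclination too. Does the quick, cold start matter?

It would if I were slowly freezing red cells in reduced glycerol. There, this glucoside needs roughly 5–10 minutes with the cells at room temperature, and omitting that wait can make it damaging. But my tubes contain only saline and compound. There is no membrane to reach and no cell to injure, and my endpoint is the ice itself. I can use the worksheet unchanged.

I'll check that both lots are fully dissolved, make replicate splats of all three solutions, and anneal them for the same time at the same temperature. I'll measure the images with the labels hidden and express mean grain area as a percentage of the saline value, treating each splat as one replicate. Then I'll compare the difference between lots, with its uncertainty, against our acceptance limit. My report will cover ice inhibition only, since cell recovery needs its own measurement.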